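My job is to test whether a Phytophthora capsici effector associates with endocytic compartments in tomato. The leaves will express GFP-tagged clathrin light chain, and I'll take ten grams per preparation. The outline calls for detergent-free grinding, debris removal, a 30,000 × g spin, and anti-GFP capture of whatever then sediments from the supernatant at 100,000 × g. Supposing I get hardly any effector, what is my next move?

Before ordering more plants, I should follow where everything goes. I split the sample and examine only the part where I expect the target. If it actually collects in the other part, I'll read low however good my detection is. Cells breaking down the fluorescently labelled lipid sulfatide pose this problem: they export most of the products, so anyone who pours away the medium underestimates turnover.

My poured-away medium would be the first membrane pellet. Clathrin lingers on plant vesicles as far as the early endosome, so there are probably bait-bearing compartments big enough to come down early. I might call the effector unassociated after binning the compartments that carry it.

With P. infestans in Nicotiana benthamiana, effector co-purification comes mostly from the 30,000 × g pellet, despite the small textbook size of coated vesicles. I can only suspect that for tomato, and crude blots can't decide it, since bait and effector may appear in both pellets. So I'll save the slower pellet from the outset, resuspend it without detergent, and give it priority for beads. I'll capture the faster one separately, then compare eluates from equal tissue for total effector and effector relative to captured bait.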